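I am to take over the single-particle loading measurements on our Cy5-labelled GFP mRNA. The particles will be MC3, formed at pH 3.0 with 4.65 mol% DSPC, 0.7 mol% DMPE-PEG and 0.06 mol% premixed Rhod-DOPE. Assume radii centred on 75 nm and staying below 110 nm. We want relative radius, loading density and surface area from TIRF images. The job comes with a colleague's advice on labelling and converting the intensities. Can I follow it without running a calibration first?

The advice is to read rhodamine as volume and use a labelled PEG-lipid for area. Yes, I can rely on it. Our ionizable lipid, cargo type, composition, dye loading, mixing pH and sizes all match the conditions in which both scalings hold.

In these particles, doubling the radius gives about eight times the rhodamine signal and about eight times the Cy5 signal, so their ratio hardly moves. If I pictured the dye as confined to the shell, I would read that eightfold brightness as a 2.8-fold radius. I would also expect the ratio to double whenever radius doubled, and go looking for a loading defect when it didn't. The dye is probably distributed through the interior. What would take it there is unsettled, but my calculation doesn't depend on the answer.

The work goes in this order:

1. I will prepare the lipids with 0.35 mol% Atto-488-DMPE-PEG and 0.35 mol% unlabelled DMPE-PEG, keeping the total at 0.7 mol%. Rhod-DOPE goes in before mixing, as planned.
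2. I will image all three channels and correct for background, bleed-through and evanescent decay.
3. I will count cargo-poor particles separately. Up to about a tenth can have very little Cy5 with only somewhat less rhodamine, so a rhodamine spot doesn't prove loading.
4. For relative radius, I will divide each rhodamine intensity by the median and take the cube root. Twice the median brightness means about 1.26 times the median radius.
5. For relative cargo per volume, I will divide Cy5 by rhodamine.
6. For relative area, I will use Atto-488 intensity, which goes roughly as radius squared.

A different ionizable lipid, much more PEG or labelling after formulation would call for a fresh check. This job involves none of those, so I will skip the calibration and use the advice as given.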